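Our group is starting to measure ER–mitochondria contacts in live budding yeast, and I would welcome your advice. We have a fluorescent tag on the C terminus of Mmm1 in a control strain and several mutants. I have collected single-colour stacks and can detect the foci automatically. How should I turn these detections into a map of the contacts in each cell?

Your detections arise wherever tagged Mmm1 accumulates on the ER. Usually that is at ERMES, but about 25% of cells also have accumulations remote from mitochondria, with no other subunit detectable. Your maps would include these even if growth and mean counts were normal.

Rebuild the strains with endogenously tagged Mdm12 or Mdm34 and a matrix marker, then map the foci bordering mitochondria slice by slice. Should you need Mmm1, reimage with that marker, validate each focus, ideally against a second subunit too, and state the fraction you discarded for each strain.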